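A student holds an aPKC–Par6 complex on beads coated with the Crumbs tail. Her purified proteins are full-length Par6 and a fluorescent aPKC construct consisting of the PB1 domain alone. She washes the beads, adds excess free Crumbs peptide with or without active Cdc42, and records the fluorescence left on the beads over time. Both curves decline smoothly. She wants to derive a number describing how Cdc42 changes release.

Begin with the steps a complex must take to leave. When active aPKC is stalled on Lgl, it apparently must lose ADP, bind ATP and phosphorylate. Isolation seems to empty the pocket, letting ATP bypass the regulated first step, so that assay needs Mg-ADP preloading.

This construct contains only the PB1 domain. It has no catalytic pocket and no ADP to lose, so release is simple dissociation, and the washed beads are a valid starting point.

Let B be the amount of releasable complex. Excess free peptide prevents rebinding, and each complex leaves with a constant probability per unit time. Hence dB/dt = −kB, which integrates to B(t) = B(0)exp(−kt). Subtracting background, dividing by the starting fluorescence and allowing for an unreleased fraction P gives F(t) = P + (1 − P)exp(−kt).

She should fit her existing curves to this equation, inspect the residuals and report k with Cdc42 divided by k without it. A ratio above one means faster dissociation, and independent repeats supply the uncertainty.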